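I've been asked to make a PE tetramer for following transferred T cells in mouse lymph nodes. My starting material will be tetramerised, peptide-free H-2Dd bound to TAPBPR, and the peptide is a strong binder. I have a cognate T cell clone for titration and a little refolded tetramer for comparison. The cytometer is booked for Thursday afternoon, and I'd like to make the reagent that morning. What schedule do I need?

The detail that matters is that this H-2Dd is already a tetramer with chaperone on it. After an hour with even a strong binder, TAPBPR stays through exhaustive washing, and half-maximal staining takes two to three times as much reagent as after overnight loading. Extra spins won't rescue a Thursday morning start. That knowledge rests on one peptide, so I'll check mine.

On Wednesday I'll add a tenfold molar excess of peptide and leave it overnight at 4 °C. Next I'll block with a tenfold molar excess of biotin for an hour at room temperature, then wash with 1,000 volumes of PBS on a 100 kDa filter.

I want the TAPBPR band gone on SDS-PAGE beside a no-peptide control. If it remains, I'll check my washing and the peptide's binding. The gel shows loading only indirectly, so I'll also titrate against refolded and irrelevant-peptide tetramers. Any later pooling would first need a test that peptide exchange has stopped.

I'm starting on Wednesday and running the gel before I stain.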